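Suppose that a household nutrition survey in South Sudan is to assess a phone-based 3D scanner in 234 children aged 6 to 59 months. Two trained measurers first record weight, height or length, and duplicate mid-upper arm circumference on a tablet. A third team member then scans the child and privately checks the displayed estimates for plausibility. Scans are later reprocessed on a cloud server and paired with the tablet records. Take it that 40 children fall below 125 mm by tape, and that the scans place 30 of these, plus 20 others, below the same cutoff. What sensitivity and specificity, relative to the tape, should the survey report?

Each child's arm gives two numbers by separate routes, so it helps to follow both to the final table. The tape readings go straight into the tablet. They would lose their independence if the measurers saw the scanner's estimates and copied them, which would inflate agreement. Here, though, the duplicates are recorded before the scan exists, and a different person views the display privately. Contamination would require going back and overwriting entries, and nothing suggests that happens.

The scan passes through a plausibility check and then cloud reprocessing, so the number seen in the household may differ from the final one. If implausible scans are repeated, that is part of the method being assessed and should be described. Scans could also be discarded or fail to upload, which would flatter the device if small or restless children were preferentially lost. With only 40 tape-positive children, a few such losses would matter, but your figures indicate none, so all 234 belong in the denominators.

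Finally, the two records are paired. Mismatched identifiers would generally weaken agreement, with each misplaced tape-positive child costing up to 2.5 percentage points of sensitivity. Ten misses and twenty extra positives need no such explanation, however, because modest measurement error readily moves children near 125 mm across the cutoff.

The counts can therefore be used as they stand. There are 30 true positives and 10 false negatives, and the 194 children at or above 125 mm by tape comprise 20 false positives and 174 true negatives. Report a sensitivity of 75.0% (30/40) and a specificity of 89.7% (174/194), with approximate 95% confidence intervals of 60 to 86% and 85 to 93%, respectively. State that these describe the reprocessed scans relative to the tape at a cutoff of 125 mm.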